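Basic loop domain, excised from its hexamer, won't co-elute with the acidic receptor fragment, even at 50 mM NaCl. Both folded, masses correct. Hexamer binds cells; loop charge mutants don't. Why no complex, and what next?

Most likely you lost avidity, and even 50 mM NaCl can screen a single loop's weak attraction. Dialyze both into 20 mM HEPES, 5 mM NaCl, pH 7.2, mix with the smaller partner in twofold excess, check for precipitation, and run in that buffer. Judge co-elution by SDS-PAGE against each alone, since free basic domain may stick to the resin. Low salt encourages nonspecific binding, so confirm by MST in that buffer with your charge mutant.

To test avidity, run the intact hexamer against the fragment immobilized densely on BLI tips or beads, in 100 to 150 mM NaCl, with the same control. If it binds, measure the single domain by NMR titration, or multimerize it on streptavidin.

If the hexamer fails too, the fragment may lack part of the site or a modification such as sulfation or glycosylation, so try a mammalian-expressed ectodomain. Alternatively, the loops may bind heparan sulfate, which would equally explain your mutants. Compare hexamer binding to heparinase-treated and receptor-knockout cells. If only the intact hexamer ever binds, the site may span neighboring subunits.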